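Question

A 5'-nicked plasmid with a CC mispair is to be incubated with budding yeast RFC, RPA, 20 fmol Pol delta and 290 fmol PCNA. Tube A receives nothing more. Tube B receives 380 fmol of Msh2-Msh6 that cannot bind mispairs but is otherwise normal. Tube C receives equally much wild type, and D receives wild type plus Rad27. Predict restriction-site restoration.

Model answer

The added protein shares a binding partner with the working enzyme, and occupying a limited partner can lower another user's activity. Similarly, a second drug can slow the first's export from cells, possibly by occupying their common transporter. Here both forms of Msh2-Msh6 bind PCNA, so expecting B and C to resemble A would overestimate them.

Competition is unproven, but slight excess over PCNA is known to suppress strand displacement almost completely, through PCNA interaction and without mispair binding. A therefore gives product with one slow, flap-bearing fragment, B and C give almost none, and D recovers with normally sized fragments. Use C as D's baseline, and confirm suppression in B by adding PCNA, which should restore product.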